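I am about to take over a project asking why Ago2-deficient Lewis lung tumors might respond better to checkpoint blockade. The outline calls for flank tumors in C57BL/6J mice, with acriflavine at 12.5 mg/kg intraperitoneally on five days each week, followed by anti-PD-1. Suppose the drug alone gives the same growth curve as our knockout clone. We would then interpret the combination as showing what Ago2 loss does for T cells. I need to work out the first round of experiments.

Everything in that interpretation depends on the drug and the deletion doing the same thing to immunity, and in this model they don't. Both roughly halve growth, but deletion about triples leukocytes, while acriflavine cuts them to around half. The knockout is held back by adaptive immunity. The drug works without it, by a route that remains unidentified. Knockout and rescue controls wouldn't warn me, because acriflavine passes both, and normal body weight wouldn't exclude immune suppression.

Results do differ between labs, so my first round will check this with our cells and our mice.

First, I'll implant wild-type and knockout cells on the same day. I'll randomize the wild-type animals to acriflavine or vehicle and give the knockout animals vehicle too, so that handling is equal.

Second, I'll schedule two harvests, each covering all three groups. One will fall around treatment day five, when the drug's drop should be visible. The other will fall about 17 days after implantation, when the knockout's rise should be clear.

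Third, I'll weigh each piece of tumor before digestion and use counting beads to find its total live CD45+ cells. Dividing by milligrams will keep a smaller tumor from looking poorly infiltrated merely because of its size.

Fourth, I'll follow growth of the same three groups in immunocompetent and Rag2-deficient hosts. In each host, I'll compare the drug and knockout groups with the wild-type vehicle group. If the knockout catches up in Rag2-deficient mice while treated tumors stay small, the two are working differently.

The reason for the leukocyte drop is unsettled, but these measurements reveal a mismatch whatever its cause. I'll let acriflavine represent Ago2 loss only if it shifts infiltration the knockout's way and shares its dependence on adaptive immunity. Otherwise, I'll run the anti-PD-1 experiment on knockout and wild-type tumors.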